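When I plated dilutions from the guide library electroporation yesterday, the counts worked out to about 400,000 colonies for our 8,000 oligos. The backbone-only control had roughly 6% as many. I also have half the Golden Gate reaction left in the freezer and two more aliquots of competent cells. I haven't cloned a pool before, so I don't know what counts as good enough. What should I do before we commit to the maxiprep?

You have about 50-fold coverage, or 47-fold after subtracting background. That's usable, but I'd top it up, since at least 100-fold is a common target. The 6% background is tolerable.

Desalt the remaining Golden Gate reaction and electroporate it into both aliquots, using 1 to 2 µL each. Recover for an hour, plate dilutions again, and grow as before. Meanwhile, harvest the first batch and freeze the pellet. Combine the batches in proportion to their colony counts for the maxiprep, aiming for roughly 800,000 total.

Before making virus, sequence the guide region at a few hundred reads per guide. Look for over 99% of guides detected and a 90th to 10th percentile count ratio below 10. If it passes, go ahead even if the colony count fell short.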